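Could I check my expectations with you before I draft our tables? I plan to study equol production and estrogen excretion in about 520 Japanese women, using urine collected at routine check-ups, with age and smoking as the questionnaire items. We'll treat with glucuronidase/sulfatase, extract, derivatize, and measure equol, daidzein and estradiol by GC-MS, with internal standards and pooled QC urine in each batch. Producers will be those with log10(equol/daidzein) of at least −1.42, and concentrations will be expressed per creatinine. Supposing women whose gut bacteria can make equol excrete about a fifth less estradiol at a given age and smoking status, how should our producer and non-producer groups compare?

Your producers should show roughly 20% less estradiol per creatinine than your non-producers, or a geometric mean ratio near 0.8 after adjustment for age and smoking.

The first thing I ask myself is whether your urine test will find the women who can make equol. They need daidzein to make it from, and you aren't giving a soy challenge, so a capable woman who hadn't eaten soy lately could be labelled a non-producer. That would narrow the gap. For it to matter much, though, many participants would need to have gone without soy for several days. Most Japanese women eat it daily or nearly so, and both compounds remain measurable for a day or two afterwards. Using the equol-to-daidzein ratio also largely cancels differences in portion size and urine dilution. So I'd expect only a few misclassified women and little shrinkage of the difference.

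As for precision, estradiol varies widely among women. If I assume a standard deviation of roughly 0.8 on the natural log scale, with 40–50% of your 520 being producers, the 95% interval around 0.8 would be about 0.70 to 0.92. Individual values will overlap heavily, but the group difference should be detectable.

For the tables, I'd show numbers, age and smoking by producer status, followed by adjusted geometric means for estradiol and their ratio with its confidence interval.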